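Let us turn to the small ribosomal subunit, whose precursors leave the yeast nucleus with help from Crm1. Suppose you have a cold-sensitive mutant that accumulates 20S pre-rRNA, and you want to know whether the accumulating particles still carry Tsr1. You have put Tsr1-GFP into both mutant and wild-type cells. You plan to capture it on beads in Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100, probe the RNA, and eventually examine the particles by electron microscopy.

Before approving that plan, ask which contact has to survive the washes. If it were the contact between Crm1 and a pre-ribosome, you would have reason to worry. In this kind of buffer you can recover plenty of Crm1 and none of its precursors, from 35S onward. You would then move to phosphate and salt with EDTA, fluoride, vanadate and 0.2% NP-40.

But you are pulling on Tsr1. It is an assembly factor seated on the pre-40S particle, and the standard buffer serves such proteins well. Whether Crm1 falls off makes no difference to your question, so go ahead as planned.

Grow the two strains and an untagged control, and shift them to the cold for the same length of time. Harvest them, and break the cells in your chilled buffer with inhibitors of proteases and RNases. Spin out the debris, measure A260, and take equal amounts, remembering to put some aside as input. Add 25 microliters of anti-GFP beads and rotate for two hours at four degrees. Wash four times with the same solution. Then spend a fifth of your beads on a western blot for Tsr1, and use the rest for a northern blot.

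What should you look for? In wild type, 20S should stand well above the untagged background. You should see little 27S, since that belongs to the other subunit. Now compare the mutant, taking account of both its larger input of 20S and the amount of bait captured. Strong recovery of 20S tells you that at least some of those particles carry Tsr1. Repeat with fresh cultures before you trust a difference between strains.

When you scale up for microscopy, leave the magnesium in. You want folded particles on that grid, and chelating their magnesium would put the structure at risk.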